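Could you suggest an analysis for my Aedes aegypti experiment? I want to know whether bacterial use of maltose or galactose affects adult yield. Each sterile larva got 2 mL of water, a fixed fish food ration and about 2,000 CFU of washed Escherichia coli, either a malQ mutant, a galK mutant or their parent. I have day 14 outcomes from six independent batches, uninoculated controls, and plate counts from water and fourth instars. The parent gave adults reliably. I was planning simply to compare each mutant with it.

Bacteria added to a well can serve as food as well as process it. Near 10⁸ CFU/mL, nutrients carried in with the cells probably compensate for missing pathways. Your 2,000 CFU in 2 mL comes to 10³ CFU/mL, however, so your populations had to grow from the ration. The parent also worked reliably. Your planned comparison is the right one, and needs no additional dose.

First confirm that the uninoculated wells stayed sterile, then tabulate adults, stalled larvae and deaths. For inoculated wells, fit a binomial mixed model, adult ~ strain + (1 | batch). Contrast each mutant with the parent using a Dunnett adjustment, and report differences in adult proportion with confidence intervals.

Read these beside your plate counts. Lower yield with normal bacterial numbers suggests that the pathway contributes metabolically, which you should confirm by complementation. Lower yield with fewer bacteria may just reflect weak growth or colonisation. Where an interval excludes any loss you would consider meaningful, report that pathway as dispensable at this dose on this food. A wide interval calls for more batches.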